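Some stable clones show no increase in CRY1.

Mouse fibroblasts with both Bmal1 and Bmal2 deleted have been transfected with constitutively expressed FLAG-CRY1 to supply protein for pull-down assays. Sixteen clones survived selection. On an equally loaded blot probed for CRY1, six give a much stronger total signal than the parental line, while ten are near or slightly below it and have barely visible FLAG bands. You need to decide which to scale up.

Scale up from the six strong clones.

Ranking by abundance is misleading when a stably expressed repressor can act on its own feedback loop. In cells with functional CLOCK-BMAL1, added CRY1 turns down endogenous CRY1 and its protective PER partners, so an active clone may end up with less total protein than its parent. These fibroblasts have no BMAL1 or BMAL2. The transcriptional activity that CRY1 would inhibit is already missing, so this feedback cannot be hiding good clones. The ten weak ones are most simply read as poor expressers.

Proceed with the ordinary screen:

1. Confirm that the FLAG band is full length in each strong clone.
2. Quantify CRY1 on an unsaturated exposure, normalize to a total protein stain, and rank by yield.
3. Expand two or three that grow well, and freeze early stocks.
4. Repeat the blot after several passages to check that expression holds.
5. Run a small FLAG pull-down to confirm recovery.

There is no need to test the weak clones for Dbp repression before discarding them.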